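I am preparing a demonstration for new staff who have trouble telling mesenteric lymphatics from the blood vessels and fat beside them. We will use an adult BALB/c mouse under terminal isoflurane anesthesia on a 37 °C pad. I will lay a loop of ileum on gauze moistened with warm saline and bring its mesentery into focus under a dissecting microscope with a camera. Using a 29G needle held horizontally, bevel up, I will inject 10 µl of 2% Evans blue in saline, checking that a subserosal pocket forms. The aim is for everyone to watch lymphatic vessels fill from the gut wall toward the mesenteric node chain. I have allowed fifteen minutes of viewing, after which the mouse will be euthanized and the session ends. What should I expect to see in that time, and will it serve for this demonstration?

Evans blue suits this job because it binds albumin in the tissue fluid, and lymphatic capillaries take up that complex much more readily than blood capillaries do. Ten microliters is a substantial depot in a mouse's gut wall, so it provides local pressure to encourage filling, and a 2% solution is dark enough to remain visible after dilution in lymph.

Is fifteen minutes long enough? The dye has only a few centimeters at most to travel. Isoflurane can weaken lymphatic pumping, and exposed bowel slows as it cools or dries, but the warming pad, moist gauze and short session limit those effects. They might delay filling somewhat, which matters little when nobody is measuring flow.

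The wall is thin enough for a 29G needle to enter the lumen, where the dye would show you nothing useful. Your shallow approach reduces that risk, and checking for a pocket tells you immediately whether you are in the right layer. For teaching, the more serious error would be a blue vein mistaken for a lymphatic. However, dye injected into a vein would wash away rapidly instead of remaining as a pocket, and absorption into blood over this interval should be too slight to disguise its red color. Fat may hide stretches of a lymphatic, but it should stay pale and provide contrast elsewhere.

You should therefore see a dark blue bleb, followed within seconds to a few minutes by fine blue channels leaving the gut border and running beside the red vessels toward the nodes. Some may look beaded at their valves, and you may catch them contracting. As the minutes pass, color is likely to reach the node chain, although fat may obscure part of it. It may also extend along the gut and into vessels and nodes beyond those that normally serve the injection site. I would not have predicted that from albumin binding, but it has been seen experimentally with 2% Evans blue under the intestinal serosa, though the evidence is thin.

Whether the wider staining matters depends on what you want people to take away. It would make a map of one segment's drainage unreliable, but you have asked only that they watch lymphatics fill from the gut wall toward the nodes. A blue channel beside a red vessel teaches that equally well whichever stretch of ileum it comes from. There is no need to change the tracer or the dose, so go ahead, and you should have time left to point out several examples.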